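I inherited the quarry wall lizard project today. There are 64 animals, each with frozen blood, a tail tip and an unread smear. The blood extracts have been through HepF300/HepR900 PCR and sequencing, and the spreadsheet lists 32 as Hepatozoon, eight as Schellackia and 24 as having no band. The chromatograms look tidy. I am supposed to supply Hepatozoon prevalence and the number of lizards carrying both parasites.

I could write 32/64 and no co-infections, but that assumes the eight Schellackia lizards lack Hepatozoon. These primers, though built for Hepatozoon, prefer eimeriorinids when both are there. Even sparse Schellackia can take over the product and leave a tidy trace. With Hepatozoon this common, several of the eight could have both.

So my first job is to relabel them "Schellackia present, Hepatozoon undetermined." Then I'll retest them with the hemogregarine-specific HEMO pair or melt-curve qPCR. I'll read their smears too. Gamonts would establish hemogregarine infection, but an empty slide could miss a light one, so only a negative independent molecular test earns "not detected."

Ideally I'll run qPCR on all 64, since light infections among the bandless animals may cost me more positives than masking does. I'll use blood, because tail tips miss more infections. Either salt or kit extraction will do.

I'll bring the DNA to 10 ng/µl, include plasmid standards from 5 to 500,000 copies, and put the cutoff where replicates start disagreeing by more than one cycle. Mixed samples may show an extra melt peak roughly 1–2.5°C above the Hepatozoon peak. I need to calibrate that with my own controls and confirm it by sequencing. Those samples stay out of any intensity estimates, because both products fluoresce.

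Next I'll tabulate the methods against each other for each parasite and accept any verified positive. With P positive and U unresolved out of N, detected prevalence runs from P/N to (P+U)/N. Today that means 32/64 to 40/64, or 50% to 62.5%.

My co-infection count will be a minimum. Any of these methods can miss Schellackia, and the qPCR may favor Hepatozoon. The evidence for masking is also slim, so I'll put known mixtures through our PCR. If anyone wants closely related haplotypes separated, I'll have to sequence a more variable fragment.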